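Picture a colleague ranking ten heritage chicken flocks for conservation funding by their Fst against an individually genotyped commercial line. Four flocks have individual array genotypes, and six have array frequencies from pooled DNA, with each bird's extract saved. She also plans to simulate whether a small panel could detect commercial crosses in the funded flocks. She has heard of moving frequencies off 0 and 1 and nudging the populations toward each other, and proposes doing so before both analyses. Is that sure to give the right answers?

No. The adjustment lowers simulated Fst and is a workable precaution when assessing a panel, but it has not been shown to predict real accuracy better or to recover a true ranking.

Her concern is reasonable. In Atlantic salmon, array pooling raises Fst by roughly 15% across the genome and 6% at markers selected for divergence, despite probe correction. Anything comparable in chickens could lift her six pooled flocks above equally distinctive flocks typed bird by bird, so she needs her own measurement.

She should individually genotype the birds from one or two pools and calculate Fst both ways against the commercial line, once for the ranking markers and once for the panel. If the pooled values are no higher, she can skip the adjustment. If they are higher, she should use individual genotypes to settle any funding place where a pooled flock's lead is comparable to the gap or smaller.

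For the crossbreeding test, she should take these steps if the panel shows a gap or the comparison cannot be made.

1. In pooled flocks only, substitute 0.025 for 0 and 0.975 for 1. Where paired data exist, use the real frequencies of apparently absent alleles to guide those bounds.
2. For every frequency f in those flocks, generate values from Beta(kf, k(1 − f)) with k = 200, accepting the first that is nearer than f to the commercial frequency.
3. Simulate the parental birds and look for a fall in panel Fst at least equal to the gap, or about 7% if none was measured. Decrease k if the fall is too small.
4. Simulate cross detection before and after the change.

Adjusted or not, the simulations should be repeated with populations that did not inform SNP choice. She can adopt the panel if it meets her accuracy requirement every time. If it passes only on untouched frequencies, she should type the parental birds individually and judge it on those data.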